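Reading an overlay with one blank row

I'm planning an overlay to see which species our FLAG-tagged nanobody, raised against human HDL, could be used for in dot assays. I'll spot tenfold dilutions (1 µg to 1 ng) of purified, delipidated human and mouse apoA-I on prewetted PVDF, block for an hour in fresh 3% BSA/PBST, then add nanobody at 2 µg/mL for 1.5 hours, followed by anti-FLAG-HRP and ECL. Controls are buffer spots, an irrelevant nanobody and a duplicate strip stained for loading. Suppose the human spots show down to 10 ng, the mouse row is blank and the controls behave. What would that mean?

A blank row is only informative if the protein was there and had a fair chance of being recognized, so start with loading. Your stained duplicate covers that. The stain may miss the lowest spots, but the top ones carry the argument, and apoA-I is an amphipathic protein that sticks well to wetted PVDF. There is little reason for the mouse version alone to wash away during the incubations.

The more interesting possibility comes from the immunogen. A nanobody raised against HDL might need lipid-bound apoA-I, in which case delipidated protein on a membrane could give a misleading negative. But your human protein is also delipidated and immobilized, and it shows at 10 ng, so the epitope survives this treatment. Mouse apoA-I could conceivably present the equivalent region differently on PVDF, but that would still be a failure in the very format you want to use.

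Then there is the blocker, since BSA can carry traces of bovine apoA-I that might soak up a cross-reactive nanobody. Both rows see the same solution, though, and the strong human signal shows that plenty of active nanobody remains. Likewise, a lost FLAG tag or tired ECL reagent would have hit both rows, while the irrelevant nanobody rules out general stickiness of the human spots.

That leaves ordinary sequence divergence, which is entirely plausible. Human and mouse apoA-I differ at roughly a third of their positions, and a couple of changes within an epitope can be enough. Seeing 10 ng of one and nothing at 1 µg of the other means a detection gap of roughly a hundredfold or more, far beyond any likely error in protein concentration or spotting.

I would take that result at face value, with high confidence: under these conditions the nanobody detects human apoA-I and does not usefully detect mouse apoA-I. Run the overlay as you have described it, and if that pattern appears, list the reagent as suitable for human dot assays and unsuitable for mouse.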